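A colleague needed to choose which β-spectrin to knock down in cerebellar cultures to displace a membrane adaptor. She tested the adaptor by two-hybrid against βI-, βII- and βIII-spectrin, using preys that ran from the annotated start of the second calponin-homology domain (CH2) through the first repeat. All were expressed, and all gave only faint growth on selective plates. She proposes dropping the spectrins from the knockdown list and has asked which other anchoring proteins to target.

Keep the spectrins on the list until they have been retested with preys that start inside CH2. Her constructs omit CH1, but each retains the first CH2 helix, which can reduce a strong β-spectrin interaction to a trace. Agreement among the paralogues offers little reassurance when they share this feature.

She should align the three proteins and remove that helix from each prey, leaving the downstream end unchanged. In mouse βII-spectrin, the appropriate fragment is 185–411, with 169–411 as its helix-containing control. Each pair should then be spotted on 0, 1, 2, 5 and 10 mM 3-aminotriazole and on higher steps up to 200 mM, with expression checks and empty-bait controls.

If one shortened paralogue tolerates much more than the rest, it becomes the first knockdown candidate. If all improve, bait point mutants will help distinguish shared recognition from stickiness caused by the cut. If none improves, looking elsewhere is better justified. For βIII, the cut rests on analogy with its relatives. Even a strong yeast signal leaves anchoring in neurons to be established by the knockdown.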